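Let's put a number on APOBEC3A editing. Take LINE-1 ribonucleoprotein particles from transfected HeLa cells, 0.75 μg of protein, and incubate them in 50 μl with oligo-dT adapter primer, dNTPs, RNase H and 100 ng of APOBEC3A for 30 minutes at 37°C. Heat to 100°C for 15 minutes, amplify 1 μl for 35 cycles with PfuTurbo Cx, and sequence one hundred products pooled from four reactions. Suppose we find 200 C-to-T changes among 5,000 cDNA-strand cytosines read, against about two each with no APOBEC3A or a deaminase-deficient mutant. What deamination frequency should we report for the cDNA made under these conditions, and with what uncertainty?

The readout registers uracil in amplifiable cDNA, since PfuTurbo Cx reads through it and copies it as thymine. Boiling also deaminates cytosine, and both polymerases make errors, but the controls share these sources. Without APOBEC3A activity, about two changes would appear, or 0.04%, against the observed 4%.

Repeated sampling of a few starting cDNAs is a fair concern, because only 1 μl enters a 35-cycle PCR. Duplication by itself reduces precision without systematically raising the frequency. Drawing 100 products from N evenly amplified templates inflates the variance by about 1 + 99/N, so 20 templates would widen the interval about 2.4-fold, whereas 400 would widen it by only 12%. As a rough estimate, a clear band at realistic PCR efficiency implies tens to thousands of templates per reaction, and four reactions are pooled, so severe duplication is unlikely. The sequences also provide a check, since copies would share both their edit pattern and approximately their poly(A) length.

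Signal could be hidden if HeLa uracil-DNA glycosylase accompanied the particles, because excision followed by boiling would destroy edited strands. Losing a quarter of the uracils would lower the frequency by roughly a quarter. This small, soluble enzyme should be largely left behind when particles are pelleted, so a large loss is not the likeliest outcome, although a reaction containing the inhibitor UGI would measure it.

The figure to report is about 4.0% of cytosines in recovered cDNA, or 40 per 1,000, with negligible background correction. The binomial 95% interval is about 3.5 to 4.6%. That is the minimum width, because edits can cluster on molecules, so the quoted interval should come from resampling whole, independent products and will probably be nearer 3 to 5%. The value averages over all cytosines read, and favoured TC sites will be edited more often.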